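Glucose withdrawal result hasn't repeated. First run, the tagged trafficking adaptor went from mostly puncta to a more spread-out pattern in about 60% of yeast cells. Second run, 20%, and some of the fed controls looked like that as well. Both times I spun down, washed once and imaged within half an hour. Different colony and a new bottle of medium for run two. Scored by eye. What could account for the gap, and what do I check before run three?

The likeliest cause is uncontrolled glucose exposure during handling. Fed cells can starve in a pellet or under a coverslip within minutes, which would explain your diffuse controls, while one wash can leave enough glucose to blunt the response. The response may also be transient, so five and thirty minutes could look quite different.

Next is the culture itself, since cells nearing glucose exhaustion respond differently, and the new colony or medium could contribute. Check the bottle's recipe and pH, and streak both colonies on glycerol to exclude a petite. Scoring by eye could widen the gap too, especially as poor focus makes puncta look diffuse.

Start by shuffling and blindly rescoring both image sets. If the gap closes, it was scoring. Then image fed cells straight from the flask and after your usual spin and wait. If only the handled cells look diffuse, handling is a culprit.

For run three, grow both colonies to an OD600 of about 0.4 and attach them to concanavalin A dishes. Wash three times with warm glucose-free medium, treating controls identically with 2% glucose. Take z-stacks beforehand and at 5, 10, 20 and 30 minutes, counting puncta in at least 100 cells per condition. Finish by adding glucose back, because returning puncta argue against damage or bleaching. If results still vary, compare media side by side.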